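Routine typing of Staphylococcus aureus reads just seven genes. Bacteria already living in a purchased mouse can match an experimental strain at all seven, so researchers may record colonisation when their strain never took hold. Finer typing tells them apart. In general, a match establishes identity only if nothing else present can give it.

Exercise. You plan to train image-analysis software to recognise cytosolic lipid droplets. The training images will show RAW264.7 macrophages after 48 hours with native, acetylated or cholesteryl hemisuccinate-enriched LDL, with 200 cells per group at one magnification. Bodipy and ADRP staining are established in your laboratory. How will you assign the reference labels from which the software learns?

Solution. An ADRP ring corresponds to the seven-gene match, and lipid-filled endolysosomes to the resident bacteria. If these pass as droplets, the software will learn to overcount, yet score well against your faulty labels.

In hemisuccinate-loaded cells, ADRP can indeed draw convincing rings around lipid that independent evidence locates in endolysosomes. The explanation is unknown and results vary among laboratories, so check your own material. Screening beforehand, as one would with mice, won't serve, because the treatment itself creates the deposits.

Add LAMP-2 staining to the training samples and inspect profiles across each structure in single confocal slices. Pick a ring threshold at which acetylated LDL droplets are negative. Label a structure "droplet" only when ADRP is present and a LAMP-2 ring is absent. Label LAMP-2-ringed lipid "endolysosome", flag double positives, and withhold unresolved objects from training.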